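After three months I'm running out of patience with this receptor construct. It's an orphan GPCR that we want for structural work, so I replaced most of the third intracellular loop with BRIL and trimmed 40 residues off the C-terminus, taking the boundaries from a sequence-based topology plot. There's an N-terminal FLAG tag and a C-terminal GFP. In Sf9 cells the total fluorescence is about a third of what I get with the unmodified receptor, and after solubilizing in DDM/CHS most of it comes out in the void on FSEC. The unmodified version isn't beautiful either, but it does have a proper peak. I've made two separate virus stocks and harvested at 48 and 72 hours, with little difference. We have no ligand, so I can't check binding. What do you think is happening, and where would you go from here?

My best bet is that the BRIL junctions are causing misfolding. Topology plots estimate where helices leave the membrane, but TM5 and TM6 continue into the cytoplasm, so you may have cut into them or joined BRIL out of helical register. The next suspect is the truncation, which may have removed helix 8 or its palmitoylation site. Your virus and harvest comparisons make expression conditions unlikely, so I'd stop varying those.

- Compare your boundaries with an AlphaFold model and the closest solved receptors in GPCRdb.
- Make BRIL-only and truncation-only constructs and run them beside the unmodified receptor. Whichever loses the peak identifies the culprit, and both might.
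- Design six to eight junction variants, copying successful fusions in related receptors and shifting each side by a residue or two. Favour models with continuous helices into BRIL.
- Keep about ten residues beyond helix 8 in the new truncation.

Screen by transient transfection and FSEC, using HEK293 cells if available, then confirm winners in Sf9. You don't need a ligand to rank them: use peak height, symmetry and survival after ten minutes at a range of temperatures. Surface FLAG staining relative to GFP adds a trafficking check.

If every loop fusion fails, restore ICL3 and try N-terminal BRIL, with LMNG/CHS for solubilization. For cryo-EM, a mini-G complex is another option if the receptor is constitutively active.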